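Dear student,

Seeing a dye-labelled ion pump darken in aluminum fluoride, you might announce a new protein shape. But the additive dims the dye regardless, possibly by reacting with it. Anything applied to provoke a response may also alter the device that reports it.

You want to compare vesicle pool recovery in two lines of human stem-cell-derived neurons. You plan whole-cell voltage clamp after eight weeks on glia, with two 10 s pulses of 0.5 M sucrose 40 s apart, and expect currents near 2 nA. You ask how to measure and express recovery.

Your provocation also washes over your measuring device, so a change in either will show in the trace. Sucrose is your aluminum fluoride, and the junction between pipette and cell is your dye, although the trouble would be electrical. A more resistive junction would reduce the second current and make replenishment look sluggish.

In hippocampal cultures, limited evidence indicates that sucrose roughly doubles access resistance by the second pulse. For your neurons this is a suspicion, which you can settle in every recording. Deliver a 5 mV hyperpolarizing step about 100 ms before each pulse, and divide it by the peak capacitive current. If access is unaffected, the two resistances should agree. Report both for each line, compensate where stable, and fix exclusion limits in advance. Then express second charge over first as relative recovery between lines with comparable currents and resistance changes, without equating it to the fraction refilled.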